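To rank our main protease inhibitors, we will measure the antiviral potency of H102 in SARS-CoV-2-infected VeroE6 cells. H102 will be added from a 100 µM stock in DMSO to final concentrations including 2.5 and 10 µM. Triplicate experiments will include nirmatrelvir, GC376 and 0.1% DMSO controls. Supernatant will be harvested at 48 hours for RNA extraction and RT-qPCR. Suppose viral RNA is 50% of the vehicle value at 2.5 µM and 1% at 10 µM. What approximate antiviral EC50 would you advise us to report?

The obvious reading is an EC50 of about 2.5 µM, since viral RNA is halved there and almost eliminated at 10 µM. That requires the decline to come from H102 acting on viral replication in otherwise healthy cells.

Supernatant viral RNA also falls when the host cells are damaged, and the plan has no viability measurement. Whether H102 itself is toxic at these concentrations cannot be told from the design, but the dilutions reveal a much more definite source of damage. Reaching 2.5 µM from a 100 µM stock is a 1:40 dilution, giving 2.5% DMSO. Reaching 10 µM is a 1:10 dilution, giving 10% DMSO. These are 25 and 100 times the solvent level in the vehicle control.

Over 48 hours, 10% DMSO will severely damage or kill VeroE6 cells, which could by itself account for a 99% fall in viral RNA. At 2.5%, DMSO can disturb growth and metabolism enough to alter virus yield, so the midpoint is also unreliable. Because solvent rises in step with H102, even an inactive compound could produce a convincing dose response. The 0.1% control cannot correct for this, and good results with nirmatrelvir and GC376 would only confirm that the assay detects inhibition.

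Prepare a 10 mM stock, solubility permitting, so that 10 µM carries 0.1% DMSO, and hold the solvent at that level in every well. Run a full dilution series for all three inhibitors, with a parallel 48-hour viability assay on uninfected cells to establish whether inhibition occurs well below toxic concentrations.

No antiviral EC50 should be reported from these data, and they should not be used to rank H102. It may well be active, but its effect cannot be separated from DMSO toxicity until the experiment is repeated with matched solvent.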